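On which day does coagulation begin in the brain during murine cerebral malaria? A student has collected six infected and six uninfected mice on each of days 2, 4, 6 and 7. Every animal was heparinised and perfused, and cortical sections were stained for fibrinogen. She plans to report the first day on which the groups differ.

Let M be mobile coagula and L be lodged deposits. Living vessels contain M + L. Flushed sections contain L + fM, where the retained fraction f is probably near zero. Early on, L is also near zero, so sections look normal even when M has risen. Subtracting perfused controls cannot restore M.

Onset therefore requires observing M before any flush. Without heparin, record fluorescent fibrinogen by live two-photon imaging for 15–45 minutes, and find the earliest excess of aggregates over uninfected mice. Because f is unmeasured, check by perfusing and staining those brains afterwards.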